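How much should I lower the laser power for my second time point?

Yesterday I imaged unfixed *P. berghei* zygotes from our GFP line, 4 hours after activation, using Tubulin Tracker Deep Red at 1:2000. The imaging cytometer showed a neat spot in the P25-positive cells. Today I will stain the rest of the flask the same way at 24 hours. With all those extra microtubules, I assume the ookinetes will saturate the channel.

Your ookinetes will be intact when the dye goes on, so expect little or no signal. Unlike early zygotes, they seem to keep this probe out. Leave the laser alone for now. Expose the cells to 250 µg/mL lysophosphatidylcholine for 2 minutes and wash before staining. That should reveal peripheral microtubules in a subset, whose proportion you should record. Cells that remain dark may have perfectly normal arrays. The evidence is slim and not every lab sees the same thing, so run a tube without the treatment alongside.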